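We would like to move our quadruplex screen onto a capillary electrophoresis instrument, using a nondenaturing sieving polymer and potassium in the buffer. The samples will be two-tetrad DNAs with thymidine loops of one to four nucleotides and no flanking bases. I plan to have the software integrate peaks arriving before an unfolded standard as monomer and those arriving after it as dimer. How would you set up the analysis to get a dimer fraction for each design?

Have the software mark peaks arriving with or shortly after the standard as unassigned. On ice-cooled 20% potassium slab gels, some of these DNAs trail unfolded strands and run with multimers despite being mostly monomeric when dilute. That order may not carry over to your polymer, but if it does, your rule will report monomer-formers as dimers.

Start by running two controls: the design with loop lengths 3-2-3, which is slow on slabs, and the 3-4-2 basket, which is fast. Equilibrate each at about 1, 8 and 80 µM and inject matched amounts. A peak that gains share or arrives later as concentration rises suggests association.

Then characterize the late-running designs in solution. After transfer into D2O, monomers lose all their imino NMR signals straight away, whereas multimers hold several overnight. Resolve mixtures in ordinary water by separate tenfold dilutions of DNA and potassium, both of which favor the monomer peaks. Since NMR samples are concentrated, also test for melting hysteresis at your screening concentrations, using 295 nm and 0.2°C per minute.

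Report a multimer fraction only for peaks whose assignment these checks support.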